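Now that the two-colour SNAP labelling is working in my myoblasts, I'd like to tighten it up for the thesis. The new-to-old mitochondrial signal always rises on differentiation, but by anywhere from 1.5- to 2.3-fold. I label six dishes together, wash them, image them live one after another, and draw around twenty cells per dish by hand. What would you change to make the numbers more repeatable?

I'd fix the timing first. Because you label six dishes together and image them in turn, the last has had longer to lose free dye, turn over labelled protein and drift in condition. Plot your existing ratios against imaging order to see whether that matters. Then stagger the labelling so every dish has the same chase, wash and wait, and alternate undifferentiated and differentiated dishes. If you don't need them live, it's easier to fix all six together in 4% formaldehyde for 15 minutes after a 30-minute washout. The SNAP label is covalent, but check once that your ratio survives fixation.

If the ratio does drift with imaging order, follow the background-subtracted new signal from straight after washing in both conditions. Mitophagy can remove label while cells sit warm, though it may be too slow to matter in myoblasts. If one condition loses signal faster, matched timing won't remove that bias, so use the shortest washout that clears background.

Next, standardise differentiation, which is the likelier culprit if dishes agree within a day but experiments differ. Seed counted cells, switch medium at the same confluence, and keep to one serum lot and a narrow passage range. Record myogenin staining or fusion index each time, so you can see whether the smaller rises come from poorer differentiation. Use single-use dye aliquots too, and confirm that the first label saturates by adding the second with no chase, which should give almost no signal.

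I'd also replace hand drawing with a Fiji or CellProfiler pipeline. Choose fields without looking at the new channel, subtract background, and measure both colours within one mitochondrial mask, ideally from an independent marker. Keep acquisition settings fixed and avoid saturated pixels. Try this on your existing images first, since it shows how much spread comes from analysis without another experiment.

For the thesis, normalise to the same day's undifferentiated control and treat each independent differentiation as one replicate. Four or five of those will help more than extra cells per dish. Run paired statistics on log ratios and show every experiment, with the geometric mean fold change and its confidence interval. A rise that always appears and falls between 1.5- and 2.3-fold is already a respectable result, and some of that spread will be real biology.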